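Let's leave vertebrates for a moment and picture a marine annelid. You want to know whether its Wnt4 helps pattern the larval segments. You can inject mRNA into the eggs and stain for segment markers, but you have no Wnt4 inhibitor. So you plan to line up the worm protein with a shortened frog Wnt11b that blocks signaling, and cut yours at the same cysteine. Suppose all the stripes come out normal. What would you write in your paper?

You couldn't yet write that Wnt4 is dispensable, because you haven't shown that you blocked it. Think about what happens in Xenopus embryos injected with mRNA. Copy the frog cut onto human WNT11 and you get a poor inhibitor. Back up 12 residues, to 271, and it rivals the frog one. Back up 12 in the frog protein, and you lose strength. We can't read off from that which end your worm prefers.

So make both, the aligned version and one 12 residues shorter, and avoid adding foreign residues. Inject equal amounts, with a control injection and full-length Wnt4 alongside. Why full-length? Too much signal can spoil an embryo too, and you need a marker that responds differently to too much and too little.

Now let function decide. Keep the aligned version if it clearly inhibits and at least ties. Take the shorter if it wins, and try rescuing with carefully titrated full-length mRNA. And if both do little, run a western blot, then raise the dose, move the endpoint again or knock the gene down.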